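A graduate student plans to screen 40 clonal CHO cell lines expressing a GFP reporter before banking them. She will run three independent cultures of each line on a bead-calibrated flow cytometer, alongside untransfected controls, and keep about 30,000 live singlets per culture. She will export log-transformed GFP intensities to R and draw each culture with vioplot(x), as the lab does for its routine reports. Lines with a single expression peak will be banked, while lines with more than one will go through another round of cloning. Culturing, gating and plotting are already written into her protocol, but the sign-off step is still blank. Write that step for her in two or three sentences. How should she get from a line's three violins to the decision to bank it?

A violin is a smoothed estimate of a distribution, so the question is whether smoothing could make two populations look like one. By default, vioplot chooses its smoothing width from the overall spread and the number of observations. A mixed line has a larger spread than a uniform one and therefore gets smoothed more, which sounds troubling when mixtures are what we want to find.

Which mixtures would be most at risk? A bright population and a silent one should stay distinct, but two subclones of similar brightness may be divided by only a slight waist, which smoothing could erase. Collecting 30,000 cells puts that detail in the data without ensuring that the default plot draws it. Nor do three matching violins settle the matter, because the same smoother could hide the same waist three times. A single bulge is thus weak evidence for the very decision that is hardest to undo, and she can cheaply examine the intensities in a way that does not depend on that smoother.

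Her sign-off can say, “Do not bank on the violins alone, but run diptest::dip.test(x) and draw a finely binned histogram for every culture, including those with a single bulge. Bank the line if all three show one peak above the untransfected control and no significant dip. Send it for recloning if either check indicates extra peaks in at least two cultures, and measure it again if only one culture does so.”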